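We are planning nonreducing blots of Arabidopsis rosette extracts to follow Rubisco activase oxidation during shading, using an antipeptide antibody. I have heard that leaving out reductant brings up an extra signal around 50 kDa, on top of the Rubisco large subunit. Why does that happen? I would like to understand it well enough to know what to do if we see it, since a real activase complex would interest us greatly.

These blots are made from extracts dominated by the Rubisco large subunit (RbcL), which runs just above activase. Omitting reductant does strengthen the signal there, on gelatin-blocked PVDF with fluorescent secondary detection. It is probably nonspecific antibody binding to RbcL, but why leaving out reductant would increase that binding is unknown. An activase complex at the same position is less likely, though possible. Either could fade with reductant, so you need to identify the band.

1. Prepare one reductant-free extract and split it. Add 2.1 M 2-mercaptoethanol to one aliquot and an equal volume of water to the other. Run them with empty lanes between them. This also checks whether the effect occurs with your blocking and detection.

2. Blot, and overlay the antibody signal on a total-protein stain. Provisionally treat a band coinciding with RbcL as background, even if it shows up only without reductant.

3. Probe a duplicate with an unrelated primary from the same host and the same secondary. The same reductant-sensitive band points to background. A blank leaves the matter open, since cross-reaction can be particular to one antibody.

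4. Run the deciding control, an unreduced activase knockout extract with RbcL loading equal to wild type. A band at full strength is off-target, a missing band depends on activase, and a weaker one may be a mixture.

5. If the band is missing, show independently that the wild-type band contains activase before pursuing partners.

Your shading experiment can proceed meanwhile. The isoforms at about 43 and 46 kDa resolve from RbcL. The larger has a real disulfide form that runs slightly faster than its reduced form, is favored by oxidant treatment of leaves, and collapses into the reduced band on reduction. For abundance or phosphorylation alone, use reducing gels with 2.1 M 2-mercaptoethanol, which give sharper bands and less signal at RbcL, though some may remain.

Follow oxidation through the larger isoform's shift, and leave the 50 kDa band out of your measurements unless it passes steps 4 and 5.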